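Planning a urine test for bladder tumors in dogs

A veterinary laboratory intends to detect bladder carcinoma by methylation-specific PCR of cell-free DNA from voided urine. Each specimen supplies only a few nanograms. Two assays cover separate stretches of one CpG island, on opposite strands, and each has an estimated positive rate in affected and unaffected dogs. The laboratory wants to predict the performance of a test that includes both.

Each true positive arises when a methylated tumor fragment spanning the amplicon survives conversion and enters the reaction. Separate regions usually travel on separate fragments, and converted strands are distinct templates. When such molecules are rare, two assays can detect quite different animals, so the better assay's rate tends to understate their joint yield.

For sensitivities a and b, first compute the independent yield, U = a + b − ab. Then forecast M + k(U − M), where M is the higher sensitivity. Setting k near 0.7 makes a modest allowance for shared shedding. Sensitivities of 50% and 40%, for example, predict 64%. Repeat the calculation for unaffected dogs, whose false positives also accumulate.

This value of k comes from limited human prostate data and needs checking in dogs. Run both assays on canine urine, count either signal as one positive island, and estimate k = (C − M)/(U − M) from the combined rate C. Expect greater overlap if tumor DNA proves abundant. Adopt the pair only if the additional detections justify the specificity lost.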